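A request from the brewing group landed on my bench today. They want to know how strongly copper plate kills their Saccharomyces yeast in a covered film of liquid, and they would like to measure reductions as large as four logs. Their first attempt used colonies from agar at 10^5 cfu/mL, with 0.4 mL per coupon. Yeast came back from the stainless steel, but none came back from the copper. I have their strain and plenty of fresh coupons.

They applied only 40,000 cells, so a four-log kill would leave four. I need a heavier inoculum. Comparing binding capacity with copper release would discourage that, but it can badly underestimate killing on the metal. For E. coli, the log reduction holds roughly steady between 10^5 and 10^9 cfu/mL, perhaps because the surface renews its ions and kills by contact. That has narrow support, other laboratories' findings vary, and yeast cells are much larger, so I must test it.

1. I will fix the pre-culture first, using the same agar and culture age throughout. Liquid-grown E. coli is harder to kill, so moving to broth for more yeast could alter the result more than density does. Every suspension goes into 1/500 nutrient broth.

2. I will calculate R = log10(control count / copper count), with steel incubated just as long as copper.

3. I will plan from survivors = density × volume × 10^(−R). At R = 4, a 0.4 mL film leaves 400 survivors from 10^7 cfu/mL and 4,000 from 10^8.

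4. I will run 10^6, 10^7 and 10^8 cfu/mL side by side from at least three independent cultures, then regress R on log10 density. I want the slope's confidence interval to exclude a half-log change across that range. Coupons without survivors supply only lower bounds. The brewers' old run is no comparator, since R can shift about a log between experiments. If density matters, I will report R separately for each.

5. To get a different R, I will change contact time, using a time course on fresh, identically handled coupons. Bacterial timings may not suit yeast.

6. I will confirm that recovery stops the killing by comparing a small inoculum's survival in saline, fresh recovery medium and medium pre-incubated with copper. Full-strength nutrient broth is my first candidate.

The report will identify both the yeast and the heavier inoculum as modifications of ISO 22196.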